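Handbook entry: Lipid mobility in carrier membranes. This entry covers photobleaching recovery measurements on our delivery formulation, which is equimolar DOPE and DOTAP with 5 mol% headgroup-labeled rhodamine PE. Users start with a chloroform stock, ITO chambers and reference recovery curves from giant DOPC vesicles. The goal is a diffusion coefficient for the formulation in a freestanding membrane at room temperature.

Electroform these vesicles at 3 ± 1 °C, and let them warm only after swelling. This much label can connect neighboring bilayers at room temperature, which probably explains why uncooled films yield nothing worth bleaching, even with plasma treatment and extra voltage.

1. Spread 15 µL of 1 mg/mL stock on nitrogen-plasma-cleaned ITO, then apply vacuum for 15 minutes to remove solvent.
2. Fit a 1 mm spacer and add 150 mM sucrose, which later weighs the vesicles down.
3. Swell for three hours with the chamber verified cold, so that the labeled mixture stays lamellar. This step decides success, although the exact optimum is unproven.
4. Increase the amplitude beyond the DOPC value across cold runs, monitoring size because bleaching needs large targets.
5. Treat coverslips with 1 mg/mL avidin for 10 minutes and rinse, to reduce adhesion.
6. Allow 30 minutes in iso-osmotic glucose at 20 °C, because only settled vesicles qualify.
7. Record recovery separately in any bright domains and their surroundings, since mobility may differ.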